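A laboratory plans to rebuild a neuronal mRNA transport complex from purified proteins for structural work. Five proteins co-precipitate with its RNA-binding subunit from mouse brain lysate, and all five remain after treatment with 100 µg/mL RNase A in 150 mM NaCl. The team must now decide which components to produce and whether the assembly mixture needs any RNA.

The digestion was done only at 150 mM NaCl, where compact particles can apparently protect their RNA. Each surviving band equals protein-linked material plus material on uncut RNA, so survival cannot justify omitting RNA.

Separating those terms requires exposing the RNA, so digest at 450 and 600 mM too. Because salt also breaks protein contacts, divide each partner/bait ratio by that of an undigested sample at identical salt. Where that control retains the partner, a falling quotient argues for including RNA. No universal salt threshold is established, so compare the whole series.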